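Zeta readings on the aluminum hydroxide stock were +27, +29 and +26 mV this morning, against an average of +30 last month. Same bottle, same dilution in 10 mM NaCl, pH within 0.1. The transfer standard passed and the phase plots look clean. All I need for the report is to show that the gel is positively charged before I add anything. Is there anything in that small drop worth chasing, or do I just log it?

Just log it. Your readings average about +27 mV, and a 3 mV difference from last month is within ordinary day-to-day variation for zeta measurements on aluminum hydroxide. Today's replicates span 3 mV by themselves, and even transfer standards typically allow about 10% either way. With matched conditions, a passing standard and clean phase plots, you have already made the checks that matter, and the gel is clearly positive.

For the report, you could write: "The aluminum hydroxide stock was positively charged before formulation, with a zeta potential of +27.3 ± 1.5 mV (mean ± SD, three readings) in 10 mM NaCl." Add the measured pH, temperature and dilution, since the value depends on them, and use today's figure as the baseline for whatever you add next.

I'd only revisit it if the value kept falling over successive sessions, toward +20 mV or so. In that case, start with fresh diluent and a clean cell, because traces of phosphate lower the charge. Today's measurement needs no repeat, so go ahead with the formulation.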